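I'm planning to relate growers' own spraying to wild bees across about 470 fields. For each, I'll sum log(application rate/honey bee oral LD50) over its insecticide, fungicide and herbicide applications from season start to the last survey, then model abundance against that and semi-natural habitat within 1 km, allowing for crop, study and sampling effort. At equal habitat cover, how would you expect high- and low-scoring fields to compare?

A hazard quotient of this kind was developed for honey bees visiting a treated crop. Applying it here assumes that the field's sprays represent a meaningful share of exposure and that honey bee toxicity ranks compounds sensibly for wild species.

Wild bees also forage in neighbouring fields, whose treatments go unrecorded. Erasing the relationship would require that exposure to swamp local exposure, and reversing it would require lightly sprayed fields to have systematically more hazardous surroundings. Neither is likely across 470 fields. Many wild bees forage within a few hundred metres, much less than honey bees, and nest in or beside the crop. Neighbouring farms also tend to spray similarly. Missing records should therefore mostly add noise.

Sensitivity differs among bee species, often by severalfold or more, but LD50s across these products span roughly four or five orders of magnitude, so the broad ranking should transfer. Summing logarithms does require care with units, since ratios below one subtract from the score. With grams per hectare and micrograms per bee, most terms are positive or near zero, and the score rises with spray frequency and toxicity as intended.

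At equal habitat cover, high-scoring fields should have fewer wild bees on average than low-scoring fields, probably by a modest margin with considerable overlap. The coefficient will describe the association with growers' own spraying, including indirect effects such as loss of flowering weeds.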